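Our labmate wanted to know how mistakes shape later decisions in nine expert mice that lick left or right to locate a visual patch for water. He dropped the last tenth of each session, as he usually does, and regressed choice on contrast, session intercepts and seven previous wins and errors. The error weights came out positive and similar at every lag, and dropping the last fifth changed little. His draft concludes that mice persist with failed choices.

That conclusion is premature. An error seven trials ago should hardly matter as much as the latest one, and such a flat profile suggests episodes of licking one side regardless of the patch. Experts otherwise err rarely, so these episodes can dominate the estimate and reverse its sign. Trimming and session intercepts both miss mid-session episodes, so agreement between cutoffs offers little comfort.

He should plot repetition against the number of consecutive errors, where a rise would strengthen the suspicion. His main analysis should then infer engagement trial by trial with a GLM-HMM, which lets choices move among hidden logistic rules. He can use contrast and bias inputs, try one to four states from several initialisations, and select on held-out sessions. After assigning trials at a posterior above 0.8, he should rerun his regression within engaged and disengaged trials, with lags unchanged, and show both beside the pooled fit.

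Evidence for reversal comes from one task, so switching is not assured. Any he finds must exceed what this procedure produces in simulated state-switching mice without history effects.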